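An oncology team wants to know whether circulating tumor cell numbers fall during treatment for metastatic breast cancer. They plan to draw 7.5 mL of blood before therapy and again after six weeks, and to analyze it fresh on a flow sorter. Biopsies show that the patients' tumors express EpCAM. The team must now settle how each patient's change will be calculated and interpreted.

Most people would first compare EpCAM-positive, CD45-negative counts between visits.

**1. Why could that comparison mislead?**

Some tumor cells display CD45, which leukocyte vesicles can supply. If their share rises between draws, the conventional count can fall while the total stays level. A constant multiplier cannot repair this.

**2. What should be collected at each visit?**

Combine CD3, CD14, CD16, CD19, CD20 and CD56 in a lineage channel, keeping CD45 apart. Among live, nucleated, EpCAM-positive singlets, retain lineage-negative cells both with and without CD45. Collect the lineage-positive events in another tube, because breast tumor cells can also display CD3 or CD14. Decide which are tumor cells by imaging and, where possible, copy-number comparison with the patient's leukocytes. Such checks matter because genomic evidence for these added populations remains sparse.

**3. How should the change be reported?**

Add both lineage-negative subsets to the verified lineage-positive cells, divide by 7.5 mL, and subtract the baseline value from the six-week value. Show each subset beside its healthy-blood background. Prognostic cutoffs established for CD45-negative counts do not apply to this total, and EpCAM-negative cells and clusters remain uncounted.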